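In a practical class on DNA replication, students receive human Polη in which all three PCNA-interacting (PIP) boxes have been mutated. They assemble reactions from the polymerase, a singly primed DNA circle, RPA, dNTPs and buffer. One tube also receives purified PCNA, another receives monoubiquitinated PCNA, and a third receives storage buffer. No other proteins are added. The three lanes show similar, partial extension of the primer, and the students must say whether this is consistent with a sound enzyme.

Interpretation begins with asking whether the clamp can get onto the DNA. When RFC and ATP load it onto an RPA-coated circle, a triple PIP mutant extends less than it does without clamp, apparently because the primer end becomes harder to reach. Ubiquitin on the clamp does not reverse this, since stimulation through the polymerase's ubiquitin-binding zinc finger needs a PIP box. Under those conditions, equal lanes would prompt a check of the loading reagents.

These tubes contain no RFC. PCNA is a closed ring, and a circular template offers no free end over which it could slide. The clamp stays in solution, so the straightforward prediction of unchanged extension is correct.

Students should measure the fraction of primers extended past a chosen length and divide each clamp value by the buffer value. Ratios near one are expected, and the partial extension shows that the primer supply has not been exhausted. Catalytic quality is judged as usual, by comparing the buffer lane with a reference preparation. The result is consistent with sound enzyme, although it does not verify the mutations.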